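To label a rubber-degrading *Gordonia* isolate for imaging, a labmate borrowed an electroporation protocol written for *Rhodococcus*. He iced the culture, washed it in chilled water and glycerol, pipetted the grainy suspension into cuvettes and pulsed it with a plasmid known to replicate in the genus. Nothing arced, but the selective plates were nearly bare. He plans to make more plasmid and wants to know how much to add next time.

The grainy suspension needs attention before the DNA dose does. Ice-cold washing can make some actinomycetes clump, even when it suits a close relative. Cells inside clumps are probably shielded from DNA and pulsed unevenly, so extra plasmid may accomplish little.

He should split his next culture before icing it. One half gets his present washes. The other gets three washes in room-temperature deionized water and one in room-temperature 10% glycerol. He should inspect every resuspension and compare the halves under a microscope. He should then match their final densities, chill both equally and pulse them promptly with the same DNA amount and settings.

Efficiency is colonies ÷ (micrograms of DNA × fraction plated). A no-DNA control should give no colonies, and PCR should confirm the transformants. Survival counts need caution because an entire clump grows as one colony.

Support for warmer washes comes from a single *Nocardia* strain, and clumping is not a proven cause. He should therefore repeat the comparison with independent cultures and switch if his isolate consistently does better.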